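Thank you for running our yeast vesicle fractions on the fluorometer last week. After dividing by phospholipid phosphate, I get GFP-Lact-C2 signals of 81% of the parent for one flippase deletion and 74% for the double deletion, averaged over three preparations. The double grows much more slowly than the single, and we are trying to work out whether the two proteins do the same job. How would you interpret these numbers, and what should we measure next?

Both mutants appear to have less phosphatidylserine (PS) on the cytosolic face, possibly much less, because even PS-free vesicles give some Lact-C2 signal. This background can be high in synthetic medium, but its size is uncertain, so measure yours first. Use a cho1Δ version of your parent, which makes no PS, with the same probe and medium, adding 1 mM ethanolamine to all cultures. Then calculate (mutant − cho1Δ) / (parent − cho1Δ). A small background changes little, but if yours were 60% of the parent's signal, 81% and 74% would become about 53% and 35%.

These numbers don't yet show whether the proteins do the same job. With three preparations, the seven-point gap could easily be noise, so look at the paired differences within each preparation.

Include the other single deletion in that run, with growth rates for all strains. After correction, independent contributions predict a double near the product of the singles, while a reproducibly lower value suggests partial redundancy. If a single is already at background, the assay cannot show a further loss.

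The slow growth is better evidence of overlap, provided the other single grows well. The shared job could involve another lipid, such as phosphatidylethanolamine, or another compartment.

On the same fractions, measure total PS by thin-layer chromatography or mass spectrometry, since less PS overall would also lower binding. Blot for vesicle and contaminant markers too, because a sick strain can yield a different membrane mixture. Include PS liposome standards, as a probe near its response plateau would understate the differences.

To test interchangeability, overexpress each protein in the double, with an ATPase-dead control. Rescue of both growth and binding by either active protein would support a shared function. If that is ambiguous, compare their substrates directly by ATP-dependent transport of NBD-labelled lipids.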